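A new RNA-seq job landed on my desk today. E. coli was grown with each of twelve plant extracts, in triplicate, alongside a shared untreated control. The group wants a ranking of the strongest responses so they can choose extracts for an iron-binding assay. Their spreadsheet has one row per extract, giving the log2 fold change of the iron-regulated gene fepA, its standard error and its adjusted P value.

Every row describes the same gene. Fold-change rankings can mislead when they compare different genes, because some swing widely under almost any condition while others barely move. For a genome-wide pathway ranking, I would estimate that plasticity from a large E. coli compendium and regress it out.

Here, the plasticity of fepA is identical for all twelve entries, so it cannot favor any extract. I will sort by ordinary log2 fold change, show confidence intervals, and recommend the extracts with the largest well-supported induction.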